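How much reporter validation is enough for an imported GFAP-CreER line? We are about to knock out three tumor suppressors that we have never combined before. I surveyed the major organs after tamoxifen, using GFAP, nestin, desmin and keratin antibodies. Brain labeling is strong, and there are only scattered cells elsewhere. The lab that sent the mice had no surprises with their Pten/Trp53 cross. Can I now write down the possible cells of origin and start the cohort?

Your list could be missing endothelium, because none of those antibodies specifically identifies it. A GFAP-CreER transgene can be active in a small percentage of the cells lining skin vessels, where the signal is easily credited to nearby nerves.

Neither the sparse signal nor the earlier cross clears that lineage. The same driver can give no cutaneous vascular lesions with Pten and Trp53 deleted, yet give angiosarcomas in almost all mice once Ptpn12 is lost too. I would do the following, with most care on steps 3 and 4.

1. Treat reporter mice exactly as you will treat the cohort, and leave some uninduced.
2. Take the brain and other organs, adding head, extremity and perianal skin, the favored sites for these tumors, plus mediastinum. Cut sections whether or not you see fluorescence.
3. Include CD31 with your lineage markers everywhere, giving skin priority. Add PROX1 to tell lymphatics from blood vessels.
4. Work through the CD31-positive vessels systematically, checking each for reporter. Browsing for bright patches misses rare cells. Use confocal stacks and nuclear ERG to resolve endothelium from endfeet, Schwann cells and pericytes.
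5. Calculate the reporter-positive share of endothelial cells by site, sampling different sections and animals because positives can cluster. An empty count of N cells has a 95% upper limit near 3/N. Claiming less than 0.1% therefore takes around 3,000.
6. If you get positives, stain CD31 together with Cre, or a transgene marker such as β-galactosidase, to see whether the driver is currently expressed. Check the cohort regularly for dark skin lesions, since these may require euthanasia before brain tumors appear.

Should vascular tumors develop, confirm recombination by PCR and examine histology, CD31 and PROX1. A malignant, CD31-positive, PROX1-negative lesion points to angiosarcoma. Repeating the deletion with an endothelial driver such as Tie2-CreER tests the origin.

The evidence is limited to one line, largely on FVB, so your line, background and induction age need their own counts. Labeling alone won't tell you whether your three genes will produce tumors.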